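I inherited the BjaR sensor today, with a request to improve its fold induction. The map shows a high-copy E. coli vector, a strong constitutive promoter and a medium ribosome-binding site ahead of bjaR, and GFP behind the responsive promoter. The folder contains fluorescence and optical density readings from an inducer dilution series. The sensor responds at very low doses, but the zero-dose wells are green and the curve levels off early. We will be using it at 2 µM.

Curves like this can come from having far too much BjaR. Some activates transcription without ligand, lifting the floor, while the excess can also lower the ceiling. My instinct was to strengthen translation, but even a medium site may be excessive on this vector.

I'll check that knocking out bjaR removes the glow. If it doesn't, I need to examine the reporter promoter and readthrough. If it does, I'll go straight to BBa_B0033, nominally 1% of BBa_B0034, and bracket it with a strong version and a weaker one using an inefficient start codon. GFP translation stays strong.

Then I'll fit Hill curves to corrected fluorescence per optical density, tracking floor and ceiling separately and making sure the floor exceeds autofluorescence. The midpoint, EC50, will probably climb, but I have sensitivity to spare. I'll take the best induced-to-uninduced ratio at 2 µM, as long as that dose is at least EC50 × 19^(1/h), with h the fitted steepness. Support for a higher ceiling is narrow, so I'll look for it in my own curves.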